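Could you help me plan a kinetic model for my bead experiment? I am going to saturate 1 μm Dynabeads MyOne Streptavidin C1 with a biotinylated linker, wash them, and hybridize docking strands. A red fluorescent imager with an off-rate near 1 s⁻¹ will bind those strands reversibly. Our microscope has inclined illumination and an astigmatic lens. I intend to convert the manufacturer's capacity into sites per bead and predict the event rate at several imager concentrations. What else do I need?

You need a measured site number. On C1 beads prepared as you describe, counting transient imager binding (DNA-PAINT) gives about a thousand times fewer sites than capacity, so your predicted rates would be far too high. More linker, sonication and new beads do not remove the discrepancy.

1. Image one batch and a noncomplementary control, using your inclined illumination and astigmatic lens to cover whole beads. Begin with 500 pM imager and 100 ms frames for 30 minutes. Reduce the concentration if spots overlap.

2. Separate the beads with DBSCAN, a density-based clustering algorithm. Discard misshapen clusters, and report the fraction of beads you cannot distinguish from background.

3. Join localizations in consecutive frames into events, splitting groups farther apart than the mean lateral uncertainty. Subtract the control background to get E per bead.

4. Estimate the sites as N ≈ E/(k_on × c × t), where c is concentration and t is duration. With the DNA origami on-rate of 10⁶ M⁻¹ s⁻¹, the starting settings give E/0.9.

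5. Simulate binding over a range of N with that on-rate and your off-rate, and select the N that reproduces each bead's E. On these beads, the result stays consistent across imager concentrations and when the movie is halved.

6. Call the result "origami-equivalent accessible sites." It might understate the physical number, because slower binding or missed events would lower it without disturbing that consistency.

7. If the count is far below capacity, as expected, assay docking strands in bulk to find total loading. Low loading calls for work on coupling, with preformed duplexes the first thing to try. High loading points to access, kinetics or detection, so try less linker or a longer spacer and count again.

Build your concentration series on the measured N, keeping k_on at 10⁶ M⁻¹ s⁻¹ throughout.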